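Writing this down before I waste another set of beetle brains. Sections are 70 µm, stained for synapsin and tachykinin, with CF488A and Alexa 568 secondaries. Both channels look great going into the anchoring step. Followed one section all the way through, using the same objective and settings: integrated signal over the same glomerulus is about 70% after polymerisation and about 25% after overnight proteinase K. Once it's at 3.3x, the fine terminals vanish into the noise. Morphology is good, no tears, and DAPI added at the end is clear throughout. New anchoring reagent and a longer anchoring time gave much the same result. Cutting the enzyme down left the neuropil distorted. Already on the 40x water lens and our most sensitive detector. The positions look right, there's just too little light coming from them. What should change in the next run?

I should stain again after digestion. The biggest loss comes as proteinase K releases labelled antibody fragments, and expansion then dilutes the remainder about 36-fold. Surviving epitopes and primary fragments can still bind fresh antibody.

I'll keep the digestion, wash in PBS and repeat both primaries at their original concentration and duration. Then I'll wash, add secondaries at 1:250 for two days at 4 °C, wash and expand. Tachykinin may not restain as well as synapsin, so I'll compare once-stained, restained, secondary-only restained and no-primary sections from one brain for terminal contrast at matched expansion.

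If a channel stays weak, I'll use a biotinylated secondary before anchoring, then fluorescent streptavidin after digestion at about 5 µg/ml overnight, checking for endogenous biotin. The other channel can use a digoxigenin-tagged secondary, detected afterwards.

Hot SDS denaturation with both primaries applied afterwards is another option, but tachykinin retention and neuropil shape need checking. If all remain dim, I'll try tyramide amplification before anchoring, accepting some blur.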